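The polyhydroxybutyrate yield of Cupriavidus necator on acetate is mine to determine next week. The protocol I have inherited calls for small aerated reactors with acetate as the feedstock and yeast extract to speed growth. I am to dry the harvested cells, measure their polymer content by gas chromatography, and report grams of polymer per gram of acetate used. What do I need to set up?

Yeast extract is itself a substrate. In one E. coli diol producer it accounts for almost all the product, so subtraction leaves next to nothing. The fix there is defined medium with vitamins, 5 g/L acetate and 0.88 g/L aspartate given once. Whether Cupriavidus shares the problem, or benefits from aspartate, needs testing.

I will compare polymer per litre in triplicate cultures with and without acetate. If acetate clearly adds polymer, I will keep the medium and report net yield. Otherwise I will move to defined medium, retaining the acetate-free control.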